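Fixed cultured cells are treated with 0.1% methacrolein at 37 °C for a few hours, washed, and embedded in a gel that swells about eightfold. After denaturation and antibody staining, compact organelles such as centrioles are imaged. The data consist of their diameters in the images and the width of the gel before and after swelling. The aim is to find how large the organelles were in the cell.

Dividing by the gel factor would underestimate centriole size by roughly 40%. A structure of native diameter d expands by its own factor L, so dividing by the gel factor G returns d × L/G. This equals d only when L = G. Hours of methacrolein restrain dense structures, probably through overfixation, leaving L near five while G reaches eight. Therefore, anchor fresh cells for only 7–10 minutes and wash promptly. Evidence for this window is limited to centrioles, so confirm that expanded diameter divided by an independently known diameter matches G.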